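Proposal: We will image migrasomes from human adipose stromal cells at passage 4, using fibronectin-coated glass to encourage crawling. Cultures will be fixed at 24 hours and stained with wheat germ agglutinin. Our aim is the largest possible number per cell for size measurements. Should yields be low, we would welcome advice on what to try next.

Review: The surface has been chosen to promote one process, but success is measured by its product. If that product can also arise another way, improving the familiar process may leave the best conditions undiscovered. Here crawling is the process and migrasomes are the product, so the applicants could mistake a mediocre coating for unproductive cells.

Human marrow stromal cells also make migrasomes while stationary, as their edges retract. At 24 hours they carry more on poly-L-lysine than on fibronectin, collagen IV or laminins, probably because fibres are held more firmly. The evidence is limited, and adipose cells may differ. I recommend comparing poly-L-lysine with fibronectin, both at 5 µg/cm², at 24 hours. Count around the entire perimeter of over 50 cells per coating in each of three independent experiments, and adopt whichever consistently gives the higher median.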